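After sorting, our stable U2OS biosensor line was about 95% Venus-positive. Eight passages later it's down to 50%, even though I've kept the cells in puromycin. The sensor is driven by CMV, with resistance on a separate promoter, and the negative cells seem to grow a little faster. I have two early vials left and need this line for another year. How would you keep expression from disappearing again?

I'd rebuild the line with resistance tied to sensor expression. Most likely CMV is being silenced while the separate resistance promoter stays active, so puromycin lets the faster-growing negatives take over. Raising the dose is unlikely to help.

1. Thaw one early vial and keep the other untouched. Test for mycoplasma, expand briefly, re-sort if needed, and freeze 10 to 15 vials.
2. Move the sensor to an EF1α or CAG promoter, followed by IRES-puro on the same transcript. Use piggyBac or AAVS1 knock-in if it contains two similar fluorescent proteins, since lentivirus can recombine them.
3. Select at the dose your kill curve supports, usually 1 to 2 µg/mL, then sort for moderate Venus expression. The brightest cells often carry the greatest growth penalty.
4. Make master and working banks, check Venus by flow every two or three passages, and thaw afresh when positives fall below about 85 to 90%.

If you can't rebuild now, bank enough freshly sorted cells to use each vial for only two or three passages. That can cover the year, though you'll need a larger bank.

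Should the rebuilt line also fade or grow poorly, the sensor itself is probably a burden. In that case, use a doxycycline-inducible version and induce 24 to 48 hours before each experiment.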